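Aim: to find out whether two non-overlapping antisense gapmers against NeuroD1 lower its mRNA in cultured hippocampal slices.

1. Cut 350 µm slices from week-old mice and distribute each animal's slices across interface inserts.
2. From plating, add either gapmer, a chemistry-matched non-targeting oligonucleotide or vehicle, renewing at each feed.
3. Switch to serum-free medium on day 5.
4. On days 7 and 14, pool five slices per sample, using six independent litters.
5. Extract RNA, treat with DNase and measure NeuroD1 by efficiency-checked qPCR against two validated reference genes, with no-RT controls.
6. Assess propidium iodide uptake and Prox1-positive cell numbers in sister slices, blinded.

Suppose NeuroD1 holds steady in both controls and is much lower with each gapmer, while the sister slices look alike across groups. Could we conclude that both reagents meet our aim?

A lower NeuroD1 reading could arise in the tissue, during extraction or in the qPCR tube, so we should walk the transcript through each. In the slice, it comes largely from developing granule cells. If the gapmers killed those cells, we would lose the message without knocking it down. Similar Prox1 counts and propidium iodide uptake argue against this, and the counts would retain evidence of earlier losses that the dye missed.

NeuroD1 can also fall as neurons mature, and serum withdrawal might shift its expression. Both controls experience the same schedule and hold steady, however, while the non-targeting oligonucleotide covers general effects of the chemistry. A sequence-specific off-target effect could alter maturation, but two non-overlapping sequences are unlikely to share one. Any maturation change caused by losing NeuroD1 itself would follow from successful knockdown.

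At extraction, we average the slice's accessible surface with its interior. Poor penetration would leave untouched message and understate the effect, so it cannot explain a large fall. Differences in RNA yield are handled by the two validated reference genes. Genomic DNA would also tend to hide knockdown, and DNase treatment and no-RT controls address it.

Could gapmer travel with the RNA and obstruct reverse transcription or amplification? General inhibition should also affect the reference genes and the non-targeting samples. Sequence-specific interference is possible, chiefly when a gapmer binds within or near the amplicon, but nothing here indicates that arrangement, and both separate sites would have to interfere strongly to explain the whole result. Conversely, cleaved fragments that still amplify would only make our estimate conservative.

Yes, we could conclude with good confidence that both gapmers lower NeuroD1 mRNA in these slices, and I would go ahead as planned. The risk that cell loss, culture drift or an assay artefact explains both results is small. That conclusion concerns mRNA at the sampled times, which is all the aim asks, and it leaves protein levels and function open.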